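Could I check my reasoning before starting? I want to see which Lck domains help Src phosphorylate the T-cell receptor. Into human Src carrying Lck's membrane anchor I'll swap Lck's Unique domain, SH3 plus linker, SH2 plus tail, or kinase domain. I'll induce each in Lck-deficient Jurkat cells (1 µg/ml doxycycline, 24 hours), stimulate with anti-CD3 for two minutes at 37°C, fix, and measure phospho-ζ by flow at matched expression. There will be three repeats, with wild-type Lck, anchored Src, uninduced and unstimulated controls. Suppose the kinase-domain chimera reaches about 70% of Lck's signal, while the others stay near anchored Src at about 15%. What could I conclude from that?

What catches my eye is that this chimera puts Lck's kinase domain against Src's SH3, linker, SH2 and tail, the parts that hold the enzyme shut. Could a poor fit simply leave it switched on? To explain your result, that would have to produce most of the rise from 15% to 70%, and I'd then expect conspicuous phospho-ζ without anti-CD3. Your unstimulated samples already cover that. The two kinases also share their regulatory architecture, and the SH3-linker and SH2-tail swaps create mixed interfaces too, yet give no gain. So I wouldn't make loosened inhibition the leading explanation.

With expression matched and the anchor shared, I think your reasoning is sound. You could conclude that Lck's kinase domain is the main transferable determinant of ζ phosphorylation here, sufficient in anchored Src to close about two-thirds of the gap to Lck (55 of 85 points). None of the other regions is sufficient alone, although they may supply the remainder when combined with that kinase domain. I'd go ahead as planned.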